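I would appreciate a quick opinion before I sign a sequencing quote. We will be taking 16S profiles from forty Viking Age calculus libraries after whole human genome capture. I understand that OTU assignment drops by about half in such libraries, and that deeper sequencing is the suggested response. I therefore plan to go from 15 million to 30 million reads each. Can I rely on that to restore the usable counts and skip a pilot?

Please run the pilot. The assignment rate does roughly halve, but that alone doesn't show that you lose usable reads. Deeper sequencing is also only the first thing to try, since additional reads may turn out to be duplicates.

1. Keep back some of three or four libraries, and sequence them with and without capture.
2. Trim the data sets to the same number of reads by random subsampling, and treat them identically from there.
3. Work out unique apparent 16S reads and unique OTU-assigned reads per million sequenced. Do not remove duplicates from that million.
4. If the assigned figure is unchanged, the lower rate comes from extra unassignable reads. Stay at 15 million.
5. If it is lower, multiply 15 million by the uncaptured figure divided by the captured one. Take the pilot libraries to that depth and confirm that their unique assigned counts rise enough.

If they barely rise, spend the money on shotgun sequencing of uncaptured aliquots. Hold the quote until the pilot is back, then order the depth it supports.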